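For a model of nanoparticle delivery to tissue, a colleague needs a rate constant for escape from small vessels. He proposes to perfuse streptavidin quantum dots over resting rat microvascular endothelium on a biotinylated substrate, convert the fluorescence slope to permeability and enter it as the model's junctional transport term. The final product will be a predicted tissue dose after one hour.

**Review:** The predicted dose could include particles that never leave the vessel wall. Dots in this system register about four times the apparent permeability of avidin despite their greater size, and how much of that represents crossing is undecided. Their slope cannot serve as a junctional term. He should characterize junctions from FITC-avidin's accumulation and border pattern instead.

For the dose itself, the following check is a sensible first step. After dot perfusion, flush with excess free biotin and image. Detach the cells intact without protease, image again and subtract dot-free background. Stain to show that membranes have gone and the coating has stayed, and confirm that dots on a cell-free biotinylated channel withstand identical handling.

Signal lost with the cells was cell-associated. Signal left where they lay supports crossing, though it cannot reveal the path. Divide its accumulation rate by luminal intensity and multiply by the volume-to-wall-area ratio.

He should label the uncorrected value apparent permeability, state that extension to intact vessels is an assumption, and build the dose estimate only from what remains, with no route assigned.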